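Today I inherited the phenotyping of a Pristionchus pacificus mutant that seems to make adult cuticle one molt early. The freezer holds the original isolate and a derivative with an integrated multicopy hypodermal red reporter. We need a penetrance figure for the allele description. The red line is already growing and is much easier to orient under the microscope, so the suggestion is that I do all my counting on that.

That figure might describe only the red line. In C. elegans lin-42 nulls, scm::gfp can almost wipe out premature alae, yet an elt-5 reporter in the same tissue spares them. I have no evidence either way for Pristionchus, so this array needs its own test.

I'll thaw the original and score both mutants by DIC, equally fed and staged, starting with 20 each. I'll compare the proportions with any alae and with complete alae by Fisher's exact test. The allele's reported penetrance will come from about 100 unmarked animals.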